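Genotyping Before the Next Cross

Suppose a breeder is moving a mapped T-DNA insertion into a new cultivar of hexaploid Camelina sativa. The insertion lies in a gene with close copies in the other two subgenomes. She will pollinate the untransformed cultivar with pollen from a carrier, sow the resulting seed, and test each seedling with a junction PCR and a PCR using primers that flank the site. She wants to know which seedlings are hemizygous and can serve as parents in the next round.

Before reading two bands as a hemizygote in a polyploid, ask whether the plant could be homozygous. When an insertion makes both target copies too long to amplify, flanking primers can amplify a related locus of the same size. A homozygote then appears to retain a wild-type allele. This happens at one T-DNA site in Camelina, and it is a concern in families produced by selfing.

These seedlings, however, come directly from a cross to wild type. Each inherits an intact allele from the untransformed parent, so any seedling that carries the insertion is hemizygous. The close copies elsewhere in the genome do not alter this, and the ordinary procedure is sufficient.

1. Extract DNA from a young leaf of each seedling. Include the carrier parent, the untransformed cultivar and a water blank as controls.
2. Run the junction reaction with a T-DNA border primer and the adjacent genomic primer. Among the controls, only the carrier parent should give a product.
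3. Run the flanking reaction. The cultivar and every seedling should give a product, so this also shows that each extract will amplify.
4. Separate the products on an agarose gel beside a size ladder. Repeat any sample that lacks the flanking band, and repeat the run if a control fails.
5. Score seedlings with both bands as hemizygous, and those with only the flanking band as noncarriers.

Expect about half the seedlings to carry the insertion if the pollen parent is hemizygous, and all of them if it is homozygous. A complete lack of homozygous seedlings is exactly what the cross predicts, and gives no reason to sequence bands or change primers. The breeder should keep the two-band plants and use them for her next cross.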